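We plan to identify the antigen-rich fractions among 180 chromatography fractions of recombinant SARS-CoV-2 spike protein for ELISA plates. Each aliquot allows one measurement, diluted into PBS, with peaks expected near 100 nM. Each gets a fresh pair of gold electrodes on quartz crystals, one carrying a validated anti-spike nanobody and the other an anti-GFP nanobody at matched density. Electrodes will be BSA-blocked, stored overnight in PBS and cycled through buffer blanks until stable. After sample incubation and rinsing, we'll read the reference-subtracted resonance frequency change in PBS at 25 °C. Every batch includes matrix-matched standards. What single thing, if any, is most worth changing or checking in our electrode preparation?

Let's start with what must hold for a frequency drop to mark a spike-rich fraction. Bound spike must give enough signal, the nanobody must remain active, and the two crystals must respond alike to everything else. On a typical 5 MHz crystal, one hertz corresponds to about 18 ng/cm², so even a partial layer of such a large protein should give several to tens of hertz. Near 100 nM, a validated nanobody should capture plenty.

The matching of the crystals looks most vulnerable. Suppose BSA desorbs overnight, more from one surface than the other. Continued loss could mask binding, or exposed gold could collect contaminants and create a false peak, and we would have no second measurement. But we cycle through blanks until stable, which deals with continuing loss. Blanks would not reveal bare patches, but our matrix-matched standards undergo the same preparation, so substantial nonspecific binding would distort their response, particularly at the low end. They would also reveal lost activity, which is unlikely for nanobodies after one night in PBS.

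Salt or eluent varies across the fractions and could shift frequency through density and viscosity. We dilute, rinse and read in PBS at a fixed temperature, however, and the reference subtracts most of what remains. Fresh pairs eliminate carryover and regeneration damage. They introduce some variation between sensors, but a chromatographic peak normally spans neighboring fractions, so one odd pair is unlikely to misplace it.

We could also approach saturation at the top of the peak, and water coupled to spike makes absolute mass estimates unreliable. The standards show where the response flattens, and a saturating fraction would still be identified as containing ample antigen relative to the baseline fractions.

None of these leaves much risk of choosing the wrong fractions, so we can prepare the electrodes as planned.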